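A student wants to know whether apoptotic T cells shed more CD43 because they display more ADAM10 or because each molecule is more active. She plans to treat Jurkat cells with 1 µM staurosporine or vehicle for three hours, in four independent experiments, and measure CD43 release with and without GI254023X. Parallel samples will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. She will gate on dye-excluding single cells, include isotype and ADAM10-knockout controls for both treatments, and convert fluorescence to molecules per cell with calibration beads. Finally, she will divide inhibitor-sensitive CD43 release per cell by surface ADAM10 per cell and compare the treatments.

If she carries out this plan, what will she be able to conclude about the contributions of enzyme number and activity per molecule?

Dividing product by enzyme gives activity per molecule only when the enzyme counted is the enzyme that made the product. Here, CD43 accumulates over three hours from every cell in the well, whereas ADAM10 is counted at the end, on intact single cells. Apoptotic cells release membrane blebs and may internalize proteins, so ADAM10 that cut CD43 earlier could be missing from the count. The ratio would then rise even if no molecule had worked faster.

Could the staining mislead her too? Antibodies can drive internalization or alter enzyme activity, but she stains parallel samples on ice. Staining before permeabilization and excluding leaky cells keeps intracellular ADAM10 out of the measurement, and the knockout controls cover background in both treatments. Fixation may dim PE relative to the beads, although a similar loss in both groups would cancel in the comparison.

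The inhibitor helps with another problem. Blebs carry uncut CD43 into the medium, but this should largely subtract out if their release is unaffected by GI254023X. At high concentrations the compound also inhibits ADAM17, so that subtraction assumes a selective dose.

None of this shows, though, that 11G2 sees the same fraction of surface ADAM10 in both treatments. Her own hypothesis is that apoptosis changes the enzyme's state, and it does so in a membrane that is exposing phosphatidylserine. A change in shape, partners or position against that membrane could hide a single antibody's epitope. Beads count bound antibody, and knockouts reveal background, so neither would detect enzyme that goes unstained. If half the molecules were hidden, activity per molecule would appear doubled, and even a real increase in number could look like a fall.

She can therefore conclude whether inhibitor-sensitive shedding rises, but cannot separate number from activity, and should report the staining only as 11G2 binding. I would have her measure abundance independently, by surface biotinylation of equal numbers of sorted intact apoptotic and healthy cells, followed by a denaturing blot for mature ADAM10. A cytosolic protein control would reveal labelling of leaky cells, and collecting CD43 over a short interval just beforehand would address the timing mismatch.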